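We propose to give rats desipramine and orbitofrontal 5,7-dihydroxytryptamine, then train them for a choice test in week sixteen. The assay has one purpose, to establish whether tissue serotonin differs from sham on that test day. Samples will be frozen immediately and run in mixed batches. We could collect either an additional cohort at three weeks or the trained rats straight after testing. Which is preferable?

Serotonin degradation is the obvious concern, but prompt freezing deals with it. More interesting is the long delay after treatment, since early differences can close with time. A weak T cell receptor, for example, can match a strong one's activation signal if left overnight.

Your groups may well converge too. Orbitofrontal serotonin can regain sham levels by about three months after an 80% loss, so verifying the original lesion takes a separate early cohort. But that misleads only someone who uses the late value to describe an earlier state. You ask solely about week sixteen, and if serotonin has returned by then, that is the correct answer. Collect the trained rats and their shams straight after testing, and report the difference with its confidence interval.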